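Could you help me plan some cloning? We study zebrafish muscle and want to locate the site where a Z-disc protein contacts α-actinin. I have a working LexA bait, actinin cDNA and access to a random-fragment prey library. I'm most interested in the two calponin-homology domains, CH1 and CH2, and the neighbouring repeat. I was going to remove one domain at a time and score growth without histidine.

Put one cut within CH2 as well. In the related β-spectrins, its first helix can keep binding almost undetectable after CH1 is removed. Deleting whole domains never separates such an inhibitor from the rest of CH2. Your actinin may behave differently, so keep intact versions alongside.

Locate that helix by structural alignment with β-spectrin. Make your key prey from just beyond it to the end of repeat 1. Make a second that differs only by including the helix, and a third covering the entire region.

Rank them on 3-aminotriazole from 0 to 200 mM, with early steps at 1, 2, 5 and 10 mM. Confirm that poor growers make the fusion. Challenge any positive with bait point mutants and a correspondingly trimmed actinin paralogue, as broken folds can bind indiscriminately.

Screen your library too. The shared region extends from the largest start to the smallest end among overlapping positives, though it may not bind alone. If many positives never reach upstream of one position, suspect an inhibitor there, and exclude library bias with matched clones.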